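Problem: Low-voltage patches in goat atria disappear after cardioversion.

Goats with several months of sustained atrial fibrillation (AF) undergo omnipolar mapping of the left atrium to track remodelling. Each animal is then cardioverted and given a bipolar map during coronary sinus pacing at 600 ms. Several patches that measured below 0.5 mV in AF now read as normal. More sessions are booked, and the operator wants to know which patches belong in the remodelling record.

Likely cause: The second map changed rate as well as rhythm. Some tissue gives normal signals when driven slowly but loses voltage near AF rates, so disappearance at 600 ms does not establish artefact.

Remedy: After cardioversion, map at 600 ms and then at 250 ms, because fast pacing can restart AF. Hold the catheter, settings, pacing site and point density constant. Accept only 1:1 capture, and pause if blood pressure drops. If a goat cannot sustain 250 ms, record its fastest tolerated interval and analyse it separately.

Pair points within 3 mm and apply the same cutoff throughout. An AF patch is fixed if low at 600 ms, functional if low only at the faster rate, and unconfirmed if normal at both. Record each class separately. Vanished patches from earlier sessions remain indeterminate.

Caution: These intervals and the 0.5 mV cutoff come from human mapping and may need adjusting for goats. Check that your AF voltages agree more closely with the fast map than with the slow one.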